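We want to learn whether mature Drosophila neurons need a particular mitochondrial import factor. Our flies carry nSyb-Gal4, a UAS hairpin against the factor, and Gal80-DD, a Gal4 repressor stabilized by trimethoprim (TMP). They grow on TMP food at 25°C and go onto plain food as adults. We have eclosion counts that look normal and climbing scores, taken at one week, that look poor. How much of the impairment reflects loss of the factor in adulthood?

Begin with what a climbing score contains. As rough bookkeeping:

Deficit at a given age = deficit at eclosion + deficit acquired afterward.

The measurement isolates an adult requirement only if the first term is near zero. Subtracting it is insufficient, because neurons injured during development may also deteriorate faster.

That first term depends on how much Gal4 activity escapes repression during rearing. At 25°C, much of it escapes even with TMP. Normal eclosion offers little reassurance, since a damaged fly can still leave its pupal case.

It follows that repression needs help, and the decisive help is rearing at 18°C. Cooling probably reduces Gal4 output to an amount Gal80 can contain. Cooling alone also leaves activity, so the procedure uses both measures.

1. Vortex solid TMP into molten food at 50°C to 1 mM, or 0.29 g/L. Keep it covered at 4°C for at most a week.
2. Raise experimental and control-hairpin crosses on it at 18°C through pupation, allowing about three weeks.
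3. Release repression by transferring newly eclosed adults to plain food at 25°C.
4. Estimate the first term from day-1 climbing, which should equal that of controls. Follow the second weekly, using at least five cohorts of 10–15 males per genotype.
5. Because RNAi can do harm while a reporter remains undetectable, score mitochondrial abnormalities directly. Examine larvae raised at each temperature with and without TMP, then day-1 and older adults. Whole-head qPCR cannot exclude leak, as other tissues dilute the neuronal change.
6. Verify induction by immunostaining a reporter on days 1 and 7.

A normal start followed by decline supports an adult requirement. Subtle early defects can persist, so report developmental knockdown as strongly reduced. The evidence for this scheme is narrow, and step 5 tests whether it holds for your lines.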